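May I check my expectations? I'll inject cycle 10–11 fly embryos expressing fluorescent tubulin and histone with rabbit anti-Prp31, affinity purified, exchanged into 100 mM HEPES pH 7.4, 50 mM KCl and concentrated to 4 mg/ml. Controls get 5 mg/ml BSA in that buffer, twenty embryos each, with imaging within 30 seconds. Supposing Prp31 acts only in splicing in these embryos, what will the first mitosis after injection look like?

Let's start with the clock. At cycles 10 and 11, nuclei divide roughly every ten minutes using maternally supplied proteins and already spliced RNA. Zygotic transcription is limited and these divisions do not depend on it, so even an immediate splicing block should leave the next mitosis intact.

We should also ask whether the antibody brings anything that BSA does not. Acidic eluant, azide or glycerol from a concentrator could disturb mitosis at sufficient concentration. However, buffer exchange removes most small molecules, and injecting roughly 1 to 2% of the embryo's volume dilutes any residue a further fiftyfold or more once it spreads. A harmful dose is therefore unlikely. The buffer and puncture are shared with the controls, and the protein loads are similar.

If Prp31 acts only in splicing, we expect an essentially normal first mitosis, like that in the BSA embryos. Bipolar spindles should form, chromosomes should align, and anaphase should separate them on schedule. We may see a few disturbed nuclei at the injection site in both groups. Consistent defects confined to antibody-injected embryos within minutes would be hard to explain through splicing, and would justify testing antibody specificity and a direct mitotic role.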